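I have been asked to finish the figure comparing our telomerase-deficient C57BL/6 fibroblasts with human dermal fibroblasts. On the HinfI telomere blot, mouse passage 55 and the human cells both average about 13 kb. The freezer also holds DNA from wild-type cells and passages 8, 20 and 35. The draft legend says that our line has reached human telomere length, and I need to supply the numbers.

I cannot keep that legend. Mouse HinfI fragments carry roughly 10 kb of subtelomere, against a few kilobases in humans, so our repeats are probably far shorter. I will run equal amounts of all five mouse digests together and regress mean fragment length on total telomeric signal. The intercept at zero signal estimates the subtelomeric length, which I will subtract. The human value needs its own offset. Because passage 55 may lie close to the intercept, I will report the uncertainty and use nanopore sequencing if it rivals the remainder.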